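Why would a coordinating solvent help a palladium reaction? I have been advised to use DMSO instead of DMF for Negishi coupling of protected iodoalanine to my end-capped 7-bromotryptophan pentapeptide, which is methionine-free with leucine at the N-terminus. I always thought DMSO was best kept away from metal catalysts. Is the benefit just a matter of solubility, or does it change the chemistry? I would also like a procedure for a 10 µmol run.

Best answer: Better dissolution is the likely explanation, but the cause is unsettled. DMSO may instead change how the organozinc forms or what coordinates to palladium. Switching solvents changes all of these things together, so a better result does not tell them apart.

The practical effect is clear. Capped 7-bromo pentapeptides like yours dissolve poorly in neat DMF and often give little product. DMSO dissolves them and supports the coupling, so avoiding it because it binds metals costs you product. With your iodide, expect nearly half of the peptide material to become product. About a quarter ends up debrominated, a side reaction that persists even when everything has dissolved.

Here is the procedure at your scale.

1. Prepare a zinc stock by stirring 16 g in 100 mL of 2% HCl for about 4 minutes. Rinse quickly with water, ethanol, acetone and dry ether, then vacuum-dry at 100 °C for 1 hour. Store it under inert gas and redry for 30 minutes before use.
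2. Dissolve your 10 µmol of peptide in anhydrous DMSO and degas with argon for 30 minutes.
3. Leave 44 µmol of zinc, 1 µmol of Pd(amphos)2Cl2 and 40 µmol of solid iodide under argon for 10 minutes. Add DMSO, followed by the peptide solution.
4. Purge for 5 minutes, seal, and stir vigorously at 40 °C for 24–48 hours.
5. Cool and centrifuge. Measure product, starting bromide and debrominated peptide individually, because conversion lumps the side reaction in with the coupling.
6. Purify by reversed-phase HPLC and check by NMR. Iodoalanine can leave contamination that LC-MS misses. Dropping to two equivalents and purifying carefully largely removes it, with slightly lower conversion.

You do not need to settle the mechanism to choose the solvent that gives more product. Run your peptide in neat anhydrous DMSO.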